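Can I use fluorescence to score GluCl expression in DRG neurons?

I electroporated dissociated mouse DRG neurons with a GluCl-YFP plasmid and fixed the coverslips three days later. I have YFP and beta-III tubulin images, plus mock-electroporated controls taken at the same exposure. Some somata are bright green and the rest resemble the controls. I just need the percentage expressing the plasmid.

Yes, count the fluorescent cells. Tagged GluCl can become hard to score in ganglion sections after intrathecal AAV delivery, where protein per neuron may be very low and hybridisation for its mRNA is the safer readout. Yours are electroporated cultures with plainly distinguishable positives, so that concern does not apply. Outline neurons in the tubulin channel, set one YFP cutoff from the mock coverslips, and divide the number above it by all neurons outlined. Choose fields without looking at YFP, and report a percentage for each independent preparation.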